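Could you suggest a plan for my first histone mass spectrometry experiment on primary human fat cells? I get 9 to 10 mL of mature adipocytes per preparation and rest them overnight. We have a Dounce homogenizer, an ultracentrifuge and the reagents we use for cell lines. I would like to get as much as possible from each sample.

Adipocytes are nearly all fat, with little cytoplasm to remove, so isolating nuclei buys little and can halve your yield or worse. Homogenize the drained cells directly in 0.33 M sulfuric acid. Then float off the oil (250 × g, 10 minutes) and rotate the pellet and aqueous phase together for 2 hours at 4°C. Clarify cold (100,000 × g, one hour) and precipitate with 25% trichloroacetic acid. The ideal acid volume is unsettled, so start at 1:1 and check H3 recovery by blotting against an equivalent number of whole cells.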